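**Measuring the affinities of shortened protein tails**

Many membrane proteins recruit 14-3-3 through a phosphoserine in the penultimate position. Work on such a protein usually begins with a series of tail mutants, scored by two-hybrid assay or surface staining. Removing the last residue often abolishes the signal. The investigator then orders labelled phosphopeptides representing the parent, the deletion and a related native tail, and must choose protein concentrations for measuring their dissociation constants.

Plan for the deletion to have about 3 to 25 times its own parent's Kd. It may well bind more tightly than the functional relative, since native tails can differ a hundredfold. These ranges have a narrow evidential base and need checking in a pilot.

Cellular assays exaggerate the loss because the last residue serves the kinase as well as 14-3-3. With excess partner at concentration P, occupancy approximates f × P/(Kd + P), where f is the fraction phosphorylated. Two moderate defects multiply into an apparent knockout. Chemical synthesis removes one of them by supplying the phosphate.

Titrate 10 nM peptide with 14-3-3 gamma or eta from 1 nM to 100 µM, including an unphosphorylated control. Fit signal = baseline + amplitude × P/(Kd + P), then add points near the midpoint.

Assess phosphorylation independently, using short kinase reactions and phosphate-affinity gels of cell extracts with phosphatase-treated and serine-to-alanine controls. If the inactive deletion binds at least as well as the functional relative, affinity alone cannot explain its failure.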